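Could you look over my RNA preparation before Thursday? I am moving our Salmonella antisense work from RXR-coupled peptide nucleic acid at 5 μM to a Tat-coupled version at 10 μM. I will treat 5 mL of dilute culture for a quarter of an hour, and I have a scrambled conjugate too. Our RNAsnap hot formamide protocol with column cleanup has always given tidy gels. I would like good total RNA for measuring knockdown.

Most people would carry the familiar protocol over, but success with RXR does not validate it for Tat-PNA. With that conjugate, targeting or scrambled, hot formamide can leave 23S and 16S rRNA running at distinctly wrong apparent sizes. Your columns won't rescue it, and a pilot with free Tat could falsely reassure you.

I would spend Thursday checking the conjugates themselves. Grow untreated, free Tat, targeting and scrambled cultures, doubling your volume so that you can halve each. Process one half with RNAsnap. Hold the other in RNAprotect Bacteria for 10 minutes, pellet it cold, and resuspend in TE (pH 8.0) with 0.5 mg/mL lysozyme for 5 minutes at room temperature. Follow with 3.5 volumes of RLT and ethanol to 60%. Put everything through miRNeasy columns so that the columns cannot explain a difference.

Compare 80 ng per lane on a 6% polyacrylamide, 7 M urea gel. Use lysozyme for your knockdown measurements if its treated and untreated bands line up. I expect they will, although this behavior is established only for one strain at low density.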